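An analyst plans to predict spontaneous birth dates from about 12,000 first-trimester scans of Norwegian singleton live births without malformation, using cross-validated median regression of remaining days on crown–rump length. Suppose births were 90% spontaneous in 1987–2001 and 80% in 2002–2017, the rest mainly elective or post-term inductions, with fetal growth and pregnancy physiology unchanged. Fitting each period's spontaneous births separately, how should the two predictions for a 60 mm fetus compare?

With growth and physiology unchanged, the underlying time to spontaneous birth is the same in both periods. The observed spontaneous births are a selected sample, however. The longer a pregnancy lasts, the more likely it is to be induced, so dropping inductions preferentially removes long pregnancies.

To size this effect, suppose every induction occurred after the true median. With 90% of births remaining, their median would be the 45th percentile of the underlying distribution. With 80% remaining, it would be the 40th. Near the peak, roughly 4–5% of births occur each day, so the two medians would be about one day apart. Elective inductions before the median remove a less extreme set of pregnancies and would narrow that gap.

A day is small beside the variation between women, but it matters when comparing models. With several thousand births per period, the standard error of the difference is roughly a few tenths of a day. Cross-validation will not reveal the bias, because the held-out births are selected in the same way. Counting inductions as spontaneous also records some pregnancies as too short. The remedy is to retain them as censored at induction and use censored median regression, which should bring the periods into agreement.

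As planned, both fits will predict roughly 195 remaining days for a 60 mm fetus, but the 2002–2017 prediction should be earlier by roughly half a day to a day, purely through selection.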